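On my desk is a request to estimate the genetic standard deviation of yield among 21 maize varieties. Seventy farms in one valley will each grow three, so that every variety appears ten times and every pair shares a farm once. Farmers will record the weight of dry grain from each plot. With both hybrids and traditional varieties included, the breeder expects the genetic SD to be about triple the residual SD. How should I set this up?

Three varieties per farm, ten replicates and a ratio near three would be a bad combination for rankings. Two-stage analysis of ranks tends to return too small a genetic SD from a ratio of about two upward when replication is thin, and at ten replicates it sometimes produces no fit at all.

These farmers will be recording weights, however, and the layout is balanced. Weights preserve the size of every gap. A variety that outyields its neighbors on every farm has the same standard error as one in the middle. The ordinary two-stage analysis is therefore right, and my steps are these.

1. I will convert the 210 plot weights to yield per unit area and check for entry errors and mixed units.
2. I will fit yield as a farm effect plus a variety effect plus error, treating both effects as fixed. This gives variety means adjusted for farms, and a residual mean square with 120 degrees of freedom.
3. I will inspect the residuals, as I would for any yield trial.
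4. I will calculate the error variance that each adjusted mean contributes. The effective replication is the number of varieties times the number of meetings per pair, divided by plots per farm, or 21 × 1 / 3 = 7. The error variance is thus the residual mean square divided by 7.
5. I will estimate the spread. All the means are equally precise and get equal weight, so the genetic variance is simply the sample variance of the 21 adjusted means minus that error variance.
6. I will take the square root and attach a confidence interval.

Nothing here calls for extra farms or an adjustment to the estimate. I will tell the breeder to plant the trial as designed, and write the script for the usual analysis.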